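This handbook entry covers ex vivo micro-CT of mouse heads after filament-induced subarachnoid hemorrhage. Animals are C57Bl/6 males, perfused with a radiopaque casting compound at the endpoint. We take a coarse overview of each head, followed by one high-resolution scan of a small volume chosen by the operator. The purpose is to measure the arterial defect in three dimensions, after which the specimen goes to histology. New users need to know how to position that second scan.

**Place the proximal boundary of the scan at the carotid canal, with its inner opening fully in view.** In C57Bl/6 mice, the filament usually appears to leave the proximal intracranial internal carotid artery (ICA). A small volume centered on the textbook target, the bifurcation, could exclude most defects.

1. **Map your own setup first.** Use freshly euthanized pilot mice and the study filament, because the site probably depends on strain or filament size. Existing evidence is sparse and comes mainly from young adult females.
2. **Advance about 2 mm past resistance and leave the filament in.** The empty hole is hard to see. Resistance may be absent or come from the sharp bend just inside the skull, so it does not prove that the tip reached the bifurcation. That bend requires a turn of around 55° and plausibly sends the tip through the wall.
3. **Expose the artery gently.** Open the skull laterally from the foramen magnum, take off the calvarium, and press lightly on the cerebellum to separate brain from skull base. This lets you see the filament in position.
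4. **Follow the filament from the canal and note where it emerges.** Snip it before lifting out the brain so that it does not drag on the vessel.
5. **Scan the whole intracranial ICA in study heads.** Continue past the bifurcation into the first parts of the middle and anterior cerebral arteries, since some animals perforate farther along. Use overlapping volumes if one is too small.
6. **Keep the same span for histology.** Divide the ICA flush with the canal opening while looking directly at it, because the tear may be very close.
7. **Verify the defect in sections, starting proximally.** These boundaries have not been validated histologically, so require a breach flanked by intact vessel. If it is missing or runs into the cut end, inspect the stump in the bone. Repeated losses are a reason to consider decalcifying the artery and skull base together.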